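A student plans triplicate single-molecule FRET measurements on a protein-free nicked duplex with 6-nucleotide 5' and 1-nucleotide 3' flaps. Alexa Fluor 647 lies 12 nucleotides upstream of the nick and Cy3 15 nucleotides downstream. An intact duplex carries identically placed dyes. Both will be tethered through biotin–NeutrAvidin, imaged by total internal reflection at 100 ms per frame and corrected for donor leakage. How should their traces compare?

Let's draw the intact duplex first. We have about 27 base pairs between the dyes, or roughly 9 nm, against a Förster radius of 5 to 6 nm. That is well below DNA's 50 nm persistence length, so we treat it as a rod with low FRET, roughly 0.05 to 0.1.

Now we add the nick and flaps. The two arms can still stack, but the junction frays and flexes more easily, and bending brings the dyes closer. With no protein present, we have nothing to hold a sharp kink.

Could we be missing brief bends? Yes, because unstacking and restacking are generally far faster than 100 ms, so each frame averages many excursions. For a rough scale, suppose a bent state has an efficiency of 0.5 and the extended state 0.07. Spending 10% of the time bent gives us about 0.11, still a steady, low signal. To see steps, we would need bends lasting around a frame or longer, which is unlikely for this bare junction. Averaging therefore limits our interpretation without changing our prediction.

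We should see flat, single-level, low-FRET traces for both constructs until photobleaching, with no recurring anticorrelated donor and acceptor transitions apart from any blinking. Each should give one histogram peak, with the flapped DNA close to the duplex and probably slightly higher. We would describe it as mostly extended, with no bent state resolved at 100 ms.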